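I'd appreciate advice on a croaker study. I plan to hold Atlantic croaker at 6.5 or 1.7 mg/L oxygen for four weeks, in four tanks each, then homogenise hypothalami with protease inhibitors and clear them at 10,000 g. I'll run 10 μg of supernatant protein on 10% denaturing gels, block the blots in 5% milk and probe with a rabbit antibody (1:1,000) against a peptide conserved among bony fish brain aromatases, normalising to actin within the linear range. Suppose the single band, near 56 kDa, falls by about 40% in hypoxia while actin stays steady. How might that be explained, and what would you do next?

Blotting a cleared homogenate is a routine built largely around soluble proteins and mammalian tissue. It relies on the target staying in the supernatant and on the antibody recognising it in your species, so both are worth checking for croaker aromatase.

Aromatase is anchored in the endoplasmic reticulum, so you could worry about spinning it away. However, 10,000 g mainly removes nuclei, debris and mitochondria, whereas pelleting microsomes takes around 100,000 g. Some membrane will be lost, but hypoxia would have to shift about 40% of the normally recovered enzyme into the pellet to mimic your result. That is unlikely with identical handling.

The antibody might also bind an unrelated croaker protein. But the peptide is conserved among bony fish, denaturation exposes such linear epitopes, and teleost brain is unusually rich in aromatase. An impostor would have to run at the expected size, dominate that abundant target and respond to hypoxia, with no other bands appearing. That is improbable, and comparing the peptide with the croaker sequence would be an easy confirmation.

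I would read the result as a real fall of about 40% in hypothalamic aromatase protein. The likeliest explanation is reduced expression of cyp19a1b in radial glia. This gene is strongly induced by oestrogen, so lower sex steroid supply under hypoxia, together with the enzyme's own need for oxygen, could weaken its positive feedback. Faster degradation or fewer expressing cells are alternatives. Next, I would measure cyp19a1b mRNA, aromatase activity by tritiated water release, and plasma oestradiol and testosterone, recording sex and gonadal stage. A matching fall in mRNA would support reduced synthesis, while steady mRNA would point to translation or turnover. Oestradiol replacement during hypoxia would then test the feedback explanation.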